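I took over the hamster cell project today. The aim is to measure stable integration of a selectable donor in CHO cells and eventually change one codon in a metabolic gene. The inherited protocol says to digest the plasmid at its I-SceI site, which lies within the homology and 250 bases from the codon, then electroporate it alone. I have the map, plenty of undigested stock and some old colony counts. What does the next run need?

Nothing here cuts the chromosome, so I am relying on the donor's ends. My instinct is to make them in the tube, but the DNA has to survive delivery first. In human fibrosarcoma cells, pre-cutting can lose about two thirds of the colonies obtainable by intracellular cleavage and may leave no targeted clones. That evidence is narrow, so I must check it in CHO.

I will electroporate 10 micrograms of circular donor with about 13 micrograms of nuclear-localized I-SceI expression plasmid in 0.8 mL. Pre-cut donor and uncut donor without nuclease get their own cuvettes, topped up with empty vector. For each, I will select at several densities and plate 500 cells unselected. Frequency is resistant colonies divided by the product of cells plated and plating efficiency.

The spacing also bothers me. An edit that close to the cut might be lost from most targeted clones. I will move the site about 1 kb away, keeping homology on both sides. That distance is only a rough guide, so I will check both junctions and sequence the codon.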